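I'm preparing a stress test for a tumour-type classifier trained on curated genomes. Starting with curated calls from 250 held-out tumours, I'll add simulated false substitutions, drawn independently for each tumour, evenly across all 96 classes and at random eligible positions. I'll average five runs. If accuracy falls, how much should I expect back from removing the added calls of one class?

A model trained on clean inputs and tested on dirty ones can lose most of its accuracy gap to one kind of error. Real unfiltered calls can behave like that: deleting a single false substitution in guanine repeats may repair most of the damage, probably because it recurs across tumours and pushes their predictions in a common direction.

For that to happen, some error has to be concentrated in a particular context. Your even, independent draws supply no such concentration. Each class holds about one ninety-sixth of the added calls, so removing one leaves roughly 99% of the contamination. Expect little recovery for a typical class. There is no hidden pipeline artefact to hunt for, so run the test as designed and interpret it as a response to diffuse noise.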